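A quick reader, seeing that a bacterial protein withstands salt and detergent but is freed by digesting the cell wall, would call it covalently anchored. Yet a protein merely caught in the wall can behave identically. Chemical analysis is needed to show the bond itself.

Spectra of purified photosynthetic complexes invite a related mistake. Stray pigment travels with them through repeated separations and absorbs light alongside their own, so unequal carryover resembles a structural change. Both assays lump the true components with whatever accompanies them.

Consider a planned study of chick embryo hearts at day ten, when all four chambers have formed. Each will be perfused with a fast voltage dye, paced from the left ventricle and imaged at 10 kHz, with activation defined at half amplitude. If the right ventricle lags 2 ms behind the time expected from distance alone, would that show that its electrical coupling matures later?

In so small a heart, fluorescence may lump the right wall with the septum behind it. The wall's signal is the true component, and any septal signal is the stray pigment. If the latter arrives second, it raises the final amplitude and defers the halfway crossing, so well-coupled muscle could look immature. Further purification has no equivalent in an intact organ, but waveform shape offers a clue.

In mice paced from the left ventricle, right-sided upstrokes often carry a slower second phase, probably of septal origin, which can alone produce a 2 ms lag. Whether chicks share it needs checking. Examine nearly raw upstrokes in the late region, recalculate all times from derivative peaks, and report both versions. Retiming removes only about half the mouse error, so obtain unipolar electrograms before treating a remainder at two-phase sites as a real delay.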